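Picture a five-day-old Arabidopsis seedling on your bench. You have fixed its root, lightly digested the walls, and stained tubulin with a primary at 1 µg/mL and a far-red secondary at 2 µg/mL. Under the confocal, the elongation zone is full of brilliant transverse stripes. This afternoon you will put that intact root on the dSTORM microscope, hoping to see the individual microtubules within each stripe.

Some fraction of your dyes is always on. The more you add, the more shine simultaneously, yet single-emitter fitting needs each flash to stand alone. A root makes matters worse because its wall restricts TIRF. You must illuminate deeper, lighting up dye outside the focal plane. Those brilliant stripes may therefore reconstruct into no recognizable filaments at all.

So what do you change? Leave the primary alone, and stain fresh roots with far less secondary. Begin at 0.04 µg/mL. From a 2 mg/mL stock, that is one in fifty thousand. Bracket it with 0.02, 0.1 and 0.4 µg/mL, and image just below the critical angle.

Now ask two questions of each sample. How precise are the localizations once background is counted? And can you follow a filament without gaps? Take the most precise sample that stays continuous, probably near 0.04-0.1 µg/mL.

That range rests on thin evidence, and not every lab finds the same thing, so test it with your own antibodies.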